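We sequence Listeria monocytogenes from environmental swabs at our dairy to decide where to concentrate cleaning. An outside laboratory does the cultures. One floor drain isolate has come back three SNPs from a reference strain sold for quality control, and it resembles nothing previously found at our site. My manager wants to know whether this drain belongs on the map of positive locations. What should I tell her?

Core-genome distance measures relatedness, and it cannot show whether a bacterium entered a sample at the site or at the bench. Descendants of the Salmonella control ATCC 14028, for example, circulate outside laboratories while remaining indistinguishable from stocks. The evidence concerns that one lineage, so you need to check whether anything similar holds for your Listeria.

Search public genomes for its closest relatives and confirm their sources, dates and places with the submitters. Recovery by independent laboratories that do not use the strain would support real circulation.

Ask everyone who processed the swab which controls they handled and when. Manual work with the matching strain alongside your swab makes contamination or a mix-up plausible, while its absence makes that unlikely. Have the cleaned assembly checked for engineered markers, which indicate laboratory origin, and newly acquired natural plasmids or prophages, which would hint at time outside. A lack of both tells you nothing.

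Send fresh swabs to a different laboratory, because resequencing the isolate cannot exclude earlier contamination. Meanwhile, map the drain as provisionally positive and clean it accordingly.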